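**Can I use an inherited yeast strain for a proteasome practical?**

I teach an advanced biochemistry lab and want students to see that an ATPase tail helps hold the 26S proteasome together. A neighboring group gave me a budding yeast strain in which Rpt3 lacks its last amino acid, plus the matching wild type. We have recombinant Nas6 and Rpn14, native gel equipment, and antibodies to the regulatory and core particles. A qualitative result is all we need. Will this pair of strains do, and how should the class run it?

Yes, use the pair you have. Dropping one residue can be too mild a change to reveal what a tail does. That happens with Rpt2, where you must take away the full three-residue HbYX motif to see even a modest effect, and it is why full deletions are the safer design for a new strain. Your mutation is in Rpt3, where losing the last residue is enough to make proteasomes vulnerable to Nas6, so there is nothing to rebuild.

1. Have students lyse both strains with 1 mM ATP and 5 mM magnesium chloride present. Label the nucleotide stocks clearly, because accidentally using ATPγS would nearly erase the effect.
2. Split each lysate three ways for 0, 0.1 and 1 µM Nas6. The added chaperone exposes a weakness that assembled particles may otherwise hide. You can go up to 10 µM without disrupting wild type.
3. Set up two more mutant tubes. One gets Rpn14 in place of Nas6, and the other gets ATPγS before Nas6. Both should keep their proteasomes intact. Don't swap in Hsm3, which takes apart even normal ones.
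4. Run native gels and probe with both antibodies. A peptidase stain is insufficient by itself, since a damaged tail can lower activity by impairing gate opening.
5. Ask students to compare each lane with that strain's no-Nas6 sample. In the mutant, they should look for the doubly capped band weakening as free regulatory particle builds up.

Rehearse it once before term. If the mutant starts with too little 26S, knocking out NAS6 should replenish it. For an extra session, students could overexpress Nas6 and compare growth at high temperature.

Their reports can conclude that the mutation loosens the contact between the two particles. The gels cannot distinguish Nas6 pulling them apart from Nas6 preventing their reunion.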